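Enzymologists might reasonably assume that damage to one site spares another far away. Yet in the enzyme that attaches isoleucine to transfer RNA, a mutation at the proofreading site can slow attachment severalfold. The reason is unknown, and the unwary may put the slowdown down to missing proofreading.

Yeast geneticists face something similar. Removing the sticky surface protein Flo11 turns fluffy colonies smooth and shifts the activity of many genes. Shape seems powerful, until another smooth mutant shifts very few. Flo11 possibly sends signals as well. In each field, a supposedly selective tool has side effects that swell the apparent role of its target.

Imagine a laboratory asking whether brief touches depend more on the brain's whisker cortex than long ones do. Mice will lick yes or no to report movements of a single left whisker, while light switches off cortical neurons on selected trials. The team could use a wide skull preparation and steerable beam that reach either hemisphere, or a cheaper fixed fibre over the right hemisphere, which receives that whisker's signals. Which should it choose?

The fixed fibre resembles those mutations. It is meant to subtract sensation, but it can also change the animal's willingness to say yes, probably by upsetting a contest between the two sides of the brain. Silencing opposite the whisker can favour "no", while silencing on the whisker's side can favour "yes", so even moving the fibre across would provide no neutral control. Either kind of touch could look heavily dependent on cortex when the mouse feels it nearly as well as before.

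The team should choose the wide preparation, because here, unusually, disabling more can disturb decisions less. For each touch duration, it should silence each side alone and both together, with equal light per site, including trials with no touch. Since laboratories report mixed findings, it must check against unlit trials that any opposing biases really cancel. If they do, the sensitivity lost with both sides silenced, possibly quite little, is the quantity to compare between brief and long touches.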